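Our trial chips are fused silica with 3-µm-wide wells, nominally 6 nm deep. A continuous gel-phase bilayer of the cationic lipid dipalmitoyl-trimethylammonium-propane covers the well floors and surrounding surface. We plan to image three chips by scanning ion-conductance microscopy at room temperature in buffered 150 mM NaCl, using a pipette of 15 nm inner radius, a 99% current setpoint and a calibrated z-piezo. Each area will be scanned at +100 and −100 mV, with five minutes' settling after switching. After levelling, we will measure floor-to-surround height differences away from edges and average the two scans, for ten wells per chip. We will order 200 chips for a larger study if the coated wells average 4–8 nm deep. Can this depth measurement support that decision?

The required quantity is the mean depth of the coated wells, with a tolerance of 2 nm either side of nominal. The question is whether any error can shift the floor relative to the surround by that much.

Surface charge is the first candidate. A cationic bilayer alters the local conductance, so the pipette's stopping height can depend on bias, and averaging opposite polarities need not remove this exactly. However, the same continuous bilayer covers both surfaces. At a given bias, the offset should be the same on each and cancels in the height difference. Any charge difference in the underlying silica lies beneath several nanometres of lipid and is strongly screened, since the Debye length in 150 mM NaCl is about 0.8 nm.

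Bilayer thickness cancels in the same way, and the coated depth is in any case the quantity specified. Deformation should be negligible because the gel-phase film is stiff and supported, and a 99% setpoint holds the tip roughly a pipette radius away.

Lateral resolution is of order 50 nm, against a width of 3,000 nm. The pipette therefore senses an effectively flat floor, and excluding edges removes the region where geometry affects the current.

Noise and drift remain. The calibrated piezo fixes the height scale, and even a 5% error would amount to only 0.3 nm. Settling allows switching transients to decay, levelling removes tilt and slow drift, and each depth is a local difference averaged over many pixels. Even 1 nm of random error per well would fall to about 0.2 nm over thirty wells, while three chips give a basic check on fabrication consistency.

None of these errors is expected to approach the tolerance. The measurement can support the decision, so proceed as planned and order the chips if the coated wells average 4–8 nm deep.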